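Slice a heat-set pea protein gel made with calcium and you may find it full of holes. The thick suspension traps air, and heating enlarges the bubbles. Such a gel can crush easily, probably because of those voids, and be wrongly described as having a weak protein network.

Psychologists meet a similar difficulty when scoring how well people learn to ignore a distraction in a recurring location. Those most distracted to begin with have the most room to improve. The mechanisms are unrelated, but each test registers a side property along with its target.

**Worked case**

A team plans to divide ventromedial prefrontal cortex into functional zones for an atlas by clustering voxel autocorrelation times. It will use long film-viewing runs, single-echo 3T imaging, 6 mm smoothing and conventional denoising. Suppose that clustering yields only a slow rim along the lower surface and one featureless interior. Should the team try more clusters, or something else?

Classification here rests on one score, obtained under conditions that change from place to place. If those conditions move the score, any algorithm will sort by them. Decay time stands where hardness or learning stood, and poor signal above the sinuses stands where voids or distractibility did.

Neither analogy says which way the error runs. In scans of this kind, low temporal signal-to-noise ratio (tSNR) can go with long decay, probably because smoothing removes fast noise and leaves slow artifacts. The atlas could thus enshrine a dropout boundary as a functional one. The pattern is not found everywhere and must be verified in the data at hand.

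Before adding clusters, the team should plot decay against tSNR, calculated as each voxel's original mean over its temporal standard deviation. It should then regress out tSNR, repeat this within a dataset from another scanner, and correlate the residual maps. It can cluster those residuals, retaining as provisional borders only the ones found in both.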